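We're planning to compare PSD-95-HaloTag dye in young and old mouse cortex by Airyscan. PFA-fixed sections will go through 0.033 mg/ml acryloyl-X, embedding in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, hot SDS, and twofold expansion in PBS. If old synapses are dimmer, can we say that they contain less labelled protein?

You would be measuring what remains after a harsh wash. When a signal depends on its host molecule staying in place, brightness reflects retention as well as abundance. SDS can release protein together with its dye, so both ages may read low. Whether they would lose equally is unknown, and a difference in retention could be mistaken for an effect of ageing.

You can avoid that ambiguity, because twofold expansion in this gel doesn't call for softening. Transfer trimmed gels straight to pure water and wash three times, for an hour each. Intact sections shouldn't overshoot.

Not all labs get undamaged tissue in water, so begin with one section of each age. Look for cracks, confirm that landmark distances double, and compare summed fluorescence, less background, in matched regions before and after.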